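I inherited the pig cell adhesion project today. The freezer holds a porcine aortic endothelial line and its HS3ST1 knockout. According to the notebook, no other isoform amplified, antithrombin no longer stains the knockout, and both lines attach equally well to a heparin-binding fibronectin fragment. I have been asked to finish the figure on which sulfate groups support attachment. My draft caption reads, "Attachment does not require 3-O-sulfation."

I should narrow that caption now and measure what the knockout still contains. I was wrong to rule out the whole modification. Antithrombin detects only certain 3-O-sulfated motifs, and failing to amplify a transcript does not show that its product is absent. My two reassuring controls could be missing the same material, possibly most of the original amount. Support for that estimate is slim, and I cannot assume it holds in pig cells.

I will start with about four million cells from each line and digest them with protease. Then I will add a carbon-13-labeled recovery standard, purify the heparan sulfate by anion exchange, and desalt it. Next come carbon-13-labeled 3-O-sulfated oligosaccharide standards. These must span several motifs, or I risk repeating antithrombin's blind spot. I will digest with heparin lyases I and II, add labeled disaccharide standards, and derivatize with 2-aminoacridone.

I must ask the LC-MS/MS facility for tetrasaccharides as well as disaccharides, since their routine run would miss many of my sites. For each species, I will divide the native peak area by the standard's area and multiply by the amount of standard. I will compare the lines species by species and in total, checking recovery and any movement in N-, 2-O- and 6-O-sulfation. Anything outside my panel stays unknown.

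For the larger question, I will first see whether heparinase reduces attachment. If so, I can compare synthetic competitors differing by just one 3-O-sulfate, though stronger inhibition might simply reflect charge. Should a knockout defect emerge on repetition, I will attempt rescue with active and catalytically inactive enzyme. Rescue by only the active form would implicate its products whatever else remains.

For now, my caption will read, "Attachment does not require HS3ST1-dependent, antithrombin-binding heparan sulfate. Other 3-O-sulfated structures were not tested."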